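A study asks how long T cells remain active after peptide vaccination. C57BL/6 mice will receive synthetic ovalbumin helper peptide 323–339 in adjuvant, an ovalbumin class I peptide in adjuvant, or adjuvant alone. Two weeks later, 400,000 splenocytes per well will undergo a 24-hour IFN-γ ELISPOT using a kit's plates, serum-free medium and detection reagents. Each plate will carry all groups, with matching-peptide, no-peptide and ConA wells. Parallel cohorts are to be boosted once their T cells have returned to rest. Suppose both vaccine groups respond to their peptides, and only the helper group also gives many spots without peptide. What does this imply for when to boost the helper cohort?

The tempting reading is that the helper cells are still active in the mouse, so we should delay their boost. That is biologically possible at two weeks, particularly if the adjuvant forms a depot. But it requires our no-peptide wells to be free of antigen, and all we know is that we added none.

We can set aside general adjuvant inflammation because the adjuvant-only group is quiet. A bad plate or nonspecific detection would affect all groups, since they share plates. The class I group responds to its peptide without background, so merely having primed T cells does not produce spots either. Whatever is happening depends on priming against the helper epitope.

Now consider what else the cells meet during those 24 hours. Serum-free medium can contain protein, and precoated plates may carry undisclosed blockers or stabilizers. If any of that is ovalbumin, splenic antigen-presenting cells will readily process it and display the 323–339 region on class II. Cross-presentation of soluble ovalbumin on class I is much less efficient. We would then see exactly this pattern, with spots in the helper group alone, even if its cells had entirely returned to rest. ConA and matching-peptide wells would look normal too.

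We do not know that this kit contains ovalbumin, but none of our controls separates that possibility from continuing activation. Waiting would not settle it, because a recall response would fade as the primed population contracted and could pass for a return to rest.

We should therefore run the same helper-group splenocytes without peptide in the kit and, alongside it, on plates we coat and block ourselves, using medium known to be ovalbumin-free and keeping matching-peptide wells in both. If the background disappears while the peptide response remains, it came from the kit and gives no reason to delay. If it persists, ongoing activation or antigen carried over from the mouse becomes a credible reason to wait. Until then, these spots cannot set the boost date without a real risk of timing it to an assay artifact.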